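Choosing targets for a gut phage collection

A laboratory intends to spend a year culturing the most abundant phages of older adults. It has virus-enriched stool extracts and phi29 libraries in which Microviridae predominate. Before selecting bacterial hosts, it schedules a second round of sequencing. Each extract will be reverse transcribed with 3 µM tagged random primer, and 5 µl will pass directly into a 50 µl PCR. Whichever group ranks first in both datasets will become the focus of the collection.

Base the ranking on a measurement made without preamplification. The proposed second workflow, sequence-independent single-primer amplification (SISPA), also recovers single-stranded DNA, and Microviridae can dominate it as thoroughly as they dominate phi29 libraries. They could win twice without being the most abundant phages.

First, reserve unamplified extract from every donor. Use quantitative PCR to measure the leading Microviridae and tailed phage candidates, or prepare libraries that accept single-stranded DNA without preamplification. Standard unamplified libraries are unsuitable because they underrepresent it.

Second, trace the primer. Its concentration in the PCR is at most its starting concentration multiplied by the transferred volume and divided by the PCR volume. Here, 3 × 5 / 50 gives 0.3 µM, enough to prime synthesis. Plausibly, reverse transcriptase copies the open single-stranded genomes and this leftover primer adds the second tag. Introducing a cleanup could thus alter the result.

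Third, predict a similar or somewhat higher Microviridae share, and compare workflows within donors. People generally differ more than enriched workflows do.

Fourth, match the amplification to its purpose. SISPA may deliver more viral reads, whereas phi29 may deliver longer contigs, more complete genomes and less ribosomal contamination. Complete genomes help with assay design and host prediction.

Fifth, map reads to the assemblies combined with a gut virus catalog. Summarize by family and genome type, then repeat without Microviridae and Caudoviricetes to reveal smaller differences. Add RNA virus references before interpreting a low RNA share.

Finally, test the expectation locally with known single- and double-stranded spike-ins. The evidence is limited, laboratories disagree, and the size of either bias is unknown. Unenriched stool and occasional donors yield more double-stranded viruses, and other specimens or protocols with heat denaturation and tagged Klenow extension may behave differently. Commit to culture hosts once the unamplified measurements support the choice.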